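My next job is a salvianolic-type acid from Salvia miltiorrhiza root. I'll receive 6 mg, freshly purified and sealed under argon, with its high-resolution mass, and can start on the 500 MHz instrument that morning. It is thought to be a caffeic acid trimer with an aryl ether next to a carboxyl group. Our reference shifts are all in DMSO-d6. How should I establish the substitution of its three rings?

Oxidation in storage is the obvious fear with catechols, but fresh material under argon leaves little chance of it. What concerns me more is that I would normally infer a substituent wherever I find no proton. Detection can fail at a single site: a nucleus hopping between environments at an intermediate rate may spread its signal so widely that it passes for baseline.

Whether that is the cause in these acids is unproven, but they can lose signals in DMSO-d6 while the rest stay sharp. My likeliest casualties are the ether's oxymethine and the aromatic proton ortho to the linkage. Without its isolated proton, a 1,2,4-trisubstituted ring would look tetrasubstituted, and room-temperature carbon data might not correct me.

I'll start in DMSO-d6, then, but regard that C–H count as a floor. I'll integrate against a sharp one-proton signal and calculate missing H as formula H minus observed C–H minus exchangeable H. Next I'll put a few microlitres of D2O into the same tube, reacquire, and count whatever appears, broad singlets included. If carbons or correlations are still lacking, I'll record HSQC and HMBC warm, trying 328 K first, with methanol-d4 or acetone-d6 in reserve. I'll assign the three rings once the formula balances and every coupling has a partner.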